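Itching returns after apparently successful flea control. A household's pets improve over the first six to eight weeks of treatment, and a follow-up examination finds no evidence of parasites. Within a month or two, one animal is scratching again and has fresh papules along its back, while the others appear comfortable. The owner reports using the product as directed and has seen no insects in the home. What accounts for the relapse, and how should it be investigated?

The likeliest explanation is flea allergy dermatitis, rekindled by a few bites. A sensitised animal reacts to exposure that its housemates barely notice, and papules along the back fit well. Finding nothing is common, because itchy animals groom fleas away and most of the population lives off the host. Pupae can survive for months before emerging, visiting animals bring new fleas, and even good products allow some biting before they kill.

Start by comparing purchase dates with doses needed, checking the animal's current weight and watching the owner apply the product. Ask about bathing, swimming, untreated cats and whether treatment stopped once things improved. Itching just before each dose suggests waning protection. Comb every pet for five minutes and put half the debris, even if it looks clean, on damp white paper, where flea dirt leaves red-brown halos within ten minutes. Keep bloody crusts out, as they stain too. Examine the rest in oil and accept either positive, since microscopy alone can miss traces in dogs. The comfortable animals often provide the evidence.

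At the same visit, take cytology from the papules, since secondary bacterial folliculitis is the next suspect and can maintain itching without fleas. In dogs, chlorhexidine washes for about three weeks usually clear it. Examine tape strips and scrapes for Cheyletiella, lice and Demodex, which some flea products miss, and culture for ringworm if there is hair loss or scaling, especially in a cat.

Even if combing is negative, give every dog and cat a fast-acting, species-appropriate product, such as an isoxazoline, for at least three months. Oral dosing avoids wash-off, and canine permethrin products must never go on cats. Vacuum frequently, wash bedding at 60°C and treat resting places, including the car, with a household adulticide and growth regulator. A short antipruritic course gives relief, but judge the response after withdrawing it.

Recheck at four and eight weeks. Sustained improvement supports flea allergy and calls for year-round control. If itching persists with infection cleared and dosing verified, run an eight-week elimination diet with rechallenge, then consider atopy. Suspect resistance only if live fleas persist despite supervised dosing and environmental control.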